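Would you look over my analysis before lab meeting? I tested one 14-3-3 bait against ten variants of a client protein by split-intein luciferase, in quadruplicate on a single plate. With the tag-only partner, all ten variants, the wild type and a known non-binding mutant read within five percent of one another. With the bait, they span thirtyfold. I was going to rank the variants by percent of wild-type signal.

Go ahead with that ranking. A background line fitted to dozens of negatives matters when the product of bait and prey tag-only signals varies widely, because dividing by it can overcorrect. You have one bait and preys with matching tag-only readings, so that product is essentially constant and the correction would shift every log signal about equally.

Average the replicates, subtract the non-binding mutant's mean, and express each result as a percentage of the similarly subtracted wild type. Show the replicate spread, and treat differences within that noise as ties.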